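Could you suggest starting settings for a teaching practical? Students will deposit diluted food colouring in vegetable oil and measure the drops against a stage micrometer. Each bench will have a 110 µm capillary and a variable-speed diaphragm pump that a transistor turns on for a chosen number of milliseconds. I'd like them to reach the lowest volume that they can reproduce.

Those milliseconds include the time that the equipment takes to get going. Wherever output begins only above a certain force, a feeble start can leave brief attempts hovering between success and failure. Your colouring probably stays put until the accelerating pump overcomes the surface tension at the tip. Students who instinctively choose a low speed will extend the pulse until it works, and stop at around 50 nL, believing that they can do no better.

Tell them that the strongest setting, used briefly, makes the smallest dependable drop. They should leave the needle unrestricted, select maximum pressure and 10 ms, and measure five drops. They can then subtract 1–2 ms per round, keeping the last duration before misses or wide scatter appear. A reasonable target is 25 nL, or about 360 µm across, with each bench calibrating its own capillary.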